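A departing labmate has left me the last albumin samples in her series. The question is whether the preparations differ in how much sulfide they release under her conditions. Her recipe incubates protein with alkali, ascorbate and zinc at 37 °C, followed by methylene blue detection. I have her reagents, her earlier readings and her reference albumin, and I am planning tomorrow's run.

The ascorbate makes me pause, so I should recall when it does harm. In 0.2 M NaOH at 80 °C, a large dose sharply reduces the sulfide obtained from albumin. If I were running a hot digestion, I would omit it and use only alkali, SDS and zinc.

These tubes stay at 37 °C, however. In that recipe, the yield is the same whether ascorbate is present or replaced with formic acid. It is not needed as a reductant, but it is not costing her any signal either. I have no reason to correct her readings or change the recipe near the end of a series.

I will therefore follow her procedure as written, keeping the protein load, incubation time and temperature the same. Blanks, sulfide standards and her reference albumin will go through with the samples, so I can see whether my handling matches hers. Then I will divide nanomoles of sulfide by milligrams of protein and compare the preparations in µmol/g, stating the incubation conditions beside the values.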